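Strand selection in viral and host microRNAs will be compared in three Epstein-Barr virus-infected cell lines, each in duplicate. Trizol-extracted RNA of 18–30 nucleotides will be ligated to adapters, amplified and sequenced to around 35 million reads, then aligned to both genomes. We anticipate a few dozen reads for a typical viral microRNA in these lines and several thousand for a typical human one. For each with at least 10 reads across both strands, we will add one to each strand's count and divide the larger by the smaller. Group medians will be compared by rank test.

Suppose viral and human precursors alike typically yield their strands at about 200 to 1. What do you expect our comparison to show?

Suppose I ended up reporting that viral precursors select their strands less strictly, with agreeing duplicates and the same result in all three lines. Which step could have misled me unseen? Ligation bias can distort individual ratios, but it would have to favour one group systematically, and I see little reason for that. The ratio calculation is more troubling, because every replicate shares it.

At 200 to 1, a viral microRNA with 40 reads has an expected minor-strand count of 0.2. About 82% of the time I would see none, giving 41 divided by 1. That is also the highest score possible at that depth, and at the ten-read threshold the ceiling is 11. A human microRNA with 4,000 reads has about 20 minor-strand reads, giving 3,981 divided by 21, or roughly 190. The viral score therefore mostly measures abundance. This error is about fivefold and follows directly from the anticipated counts, so it is close to certain.

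I expect a viral median of a few dozen against a human median approaching 200, probably with a highly significant rank test, falsely suggesting weaker viral strand selection.

I would instead model the raw strand counts with a beta-binomial model, without adding one, allowing for repeated measurements of each precursor and assigning the dominant arm independently where possible. As a check, I would downsample human microRNAs to the viral counts and repeat the original calculation, whereupon the gap should vanish. Estimating individual viral ratios usefully would need thousands of reads each.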